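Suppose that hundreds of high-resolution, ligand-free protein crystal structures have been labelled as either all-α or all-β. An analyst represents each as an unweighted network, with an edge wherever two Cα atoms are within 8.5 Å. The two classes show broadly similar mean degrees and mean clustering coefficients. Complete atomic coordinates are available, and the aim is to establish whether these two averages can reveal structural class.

Question 1. Does the similarity show that the averages discard too much, such as how far apart linked residues are in sequence?

Answer. No. The main cause is the distance cutoff, and the same averages separate the classes near 5.5 Å. The probable reason is that helices close triangles at that distance while sheets seldom do, whereas a generous radius closes them in both. The useful interval is small. It opens below about 6 Å and has collapsed by 5.0 Å, where the network is barely more than a chain.

Question 2. What would be a fair test of the two averages?

Answer. Vary the cutoff from 5.0 to 8.5 Å, most densely between 5 and 6 Å, always including sequence neighbours. For every network, find k = 2E/N, where E counts edges and N counts residues. Also find C, the mean of 2t/[d(d−1)], where a residue has d neighbours with t edges among them. Score residues with fewer than two neighbours as zero.

Train a logistic regression on k and C per cutoff, and let the training data alone decide which cutoff to keep. Measure all-α and all-β accuracy separately on unseen families, using hundreds of proteins overall because small samples can look deceptively clean. Report the span of successful cutoffs, and name the cutoffs at which overlap occurs.

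Question 3. How can the result be made less sensitive to one distance, and what limits remain?

Answer. Restrict edges to these interactions:

- The residues are consecutive.
- Any hydrogen-bond donor and acceptor are within 3.8 Å.
- Two hydrophobic residues have side-chain carbons within 5.0 Å.
- Oppositely charged side chains have nitrogen and oxygen within 6.0 Å.
- Disulfide sulfurs are within 2.2 Å.

Tune the hydrogen-bond threshold first. About 3.4–5.0 Å works, but 3.2 Å is too strict. Mixed classes still overlap both pure ones, and structures of lower quality need their own validation.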